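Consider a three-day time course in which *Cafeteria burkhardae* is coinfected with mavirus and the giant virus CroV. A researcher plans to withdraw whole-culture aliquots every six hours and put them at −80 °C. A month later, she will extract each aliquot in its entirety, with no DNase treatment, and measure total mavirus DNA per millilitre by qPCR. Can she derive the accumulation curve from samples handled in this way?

A qPCR signal comes from target DNA, whether or not it sits in an infectious particle. Thus total copies equal intracellular copies plus packaged extracellular copies plus free copies. Freezing might shift DNA between these pools, but whole-sample extraction without DNase collects all three.

Free mavirus does lose its infectivity on freezing and thawing, which is why stocks for future infections are banked as integrated carrier cells. These aliquots will only be extracted. She should freeze them as planned and calculate copies per millilitre as copies per reaction × (eluate volume ÷ template volume) ÷ millilitres extracted.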